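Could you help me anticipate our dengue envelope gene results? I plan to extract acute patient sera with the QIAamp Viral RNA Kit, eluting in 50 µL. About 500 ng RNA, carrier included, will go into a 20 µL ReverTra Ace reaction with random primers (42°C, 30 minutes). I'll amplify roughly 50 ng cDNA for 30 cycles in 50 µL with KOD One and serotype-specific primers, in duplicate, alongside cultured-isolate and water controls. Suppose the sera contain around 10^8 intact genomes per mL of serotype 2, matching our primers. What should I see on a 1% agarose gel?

My first question is how much of that 500 ng is virus, since the mass will be mostly carrier. Assuming the standard 140 µL of serum, I start with about 1.4 × 10^7 genomes and 5.6 µg of carrier. So 500 ng is roughly a tenth of the extract, or a million genomes. Taking a tenth of the reverse transcription forward gives about 10^5 genome equivalents. Even if random priming yields cDNA spanning the target for only a few percent, I have thousands of templates, which 30 efficient cycles can turn into hundreds of nanograms. Equal RNA mass won't mean equal viral input for serum and cultured isolate, but that affects only relative brightness.

I also wonder about serum inhibitors, because the cultured isolate lacks that matrix and could amplify while the patient samples fail. However, guanidinium lysis and silica washing remove serum proteins and haem effectively, and only about half a microlitre of eluate ends up in the 50 µL PCR. Heparin can carry through, but I wouldn't expect it in ordinary serum. To erase the band, inhibition would need to cut the effective template by roughly a hundredfold, which is unlikely here.

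I therefore expect a clear single band in both duplicates of each serum with the serotype 2 primers, about 1.5 kb if they span the whole envelope gene, or somewhat longer with flanking sequence. It should match the band from a serotype 2 isolate. The other serotype reactions on these sera and the water control should be blank, apart from possible faint primer-dimer.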